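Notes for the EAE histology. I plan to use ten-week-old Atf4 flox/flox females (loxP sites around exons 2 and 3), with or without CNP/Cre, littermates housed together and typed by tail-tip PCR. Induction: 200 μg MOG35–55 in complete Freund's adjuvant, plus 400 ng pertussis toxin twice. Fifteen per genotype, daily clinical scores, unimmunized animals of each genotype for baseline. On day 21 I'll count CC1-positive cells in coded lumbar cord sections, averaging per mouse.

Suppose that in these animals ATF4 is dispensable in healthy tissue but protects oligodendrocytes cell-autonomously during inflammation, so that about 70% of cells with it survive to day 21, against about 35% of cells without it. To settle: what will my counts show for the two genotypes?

The Cre-positive mice should have about half as many CC1-positive cells as their Cre-negative littermates on day 21, at roughly 35% and 70% of their respective baselines. The unimmunized groups should match, because healthy oligodendrocytes do not need ATF4. For an illustrative baseline of 1,000 cells per square millimetre, that means about 350 against 700.

Incomplete deletion would narrow the gap, since cells that keep a working allele survive at the control rate. However, CNP/Cre recombines most oligodendrocytes and has been active since development, so existing protein has had weeks to turn over. Even if a fifth of the cells escaped, survival would be 0.8 × 35% + 0.2 × 70%, or 42%, still far below 70%. The protection is cell-autonomous, so those cells cannot rescue their neighbours. Hiding the effect would require deletion to fail in most oligodendrocytes, which is unlikely with this driver.

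With fifteen mice per genotype, a nearly twofold difference should stand out clearly against the usual variation between animals.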